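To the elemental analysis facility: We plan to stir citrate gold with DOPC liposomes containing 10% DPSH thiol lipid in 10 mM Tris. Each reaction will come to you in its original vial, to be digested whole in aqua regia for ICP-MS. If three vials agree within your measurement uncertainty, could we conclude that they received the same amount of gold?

Your mixtures pair two negatively charged colloids in weak buffer, where repulsion can prevent the contact needed for bonding. DPSH's phosphate tends to keep citrate gold off the vesicles in just this way, which would matter to any measurement that depended on where the particles were.

However, you are asking how much gold entered each vial, and nothing will be separated or discarded before digestion. Free and attached particles dissolve to give the same signal. Agreement would therefore support equal gold additions, within our uncertainty. Prepare the samples as planned and send them with the usual reagent blank, and we will report total gold per vial.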